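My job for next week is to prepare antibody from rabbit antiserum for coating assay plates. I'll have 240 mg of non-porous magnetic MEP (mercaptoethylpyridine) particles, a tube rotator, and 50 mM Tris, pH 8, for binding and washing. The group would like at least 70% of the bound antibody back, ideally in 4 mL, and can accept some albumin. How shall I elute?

Four millilitres would mean 60 mg of solid per mL, all in one closed tube. A bound substance divides itself between surface and liquid, and the more surface there is per volume, the more stays behind. A thick slurry can probably overpower a dilute solution meant to loosen it, too.

So if I copied the column recipe, 50 mM acetate at pH 4, I could miss the target badly. Even at 20 mg/mL it can leave more than 80% on the particles. My instinct would be to add acid, since MEP lets go by charge repulsion, but pH 3.5 may do no better.

The more promising variables are acetate strength and particle concentration. At pH 4, 0.5 M acetate can release about half at 60 mg/mL and about three quarters at 20 mg/mL. Purity drops to roughly 75%, which the group can probably tolerate.

I'll therefore plan on 12 mL, using 0.08 M sodium acetate plus 0.42 M acetic acid adjusted to pH 4, and mix for ten minutes. Since other labs' experience varies, I'll first try 0.05 to 1 M on small loaded aliquots at 20 mg/mL, with an IgG assay and an albumin gel, and keep the weakest that clears 70%. If it's marginal I'll elute twice, then neutralise and concentrate to 4 mL.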